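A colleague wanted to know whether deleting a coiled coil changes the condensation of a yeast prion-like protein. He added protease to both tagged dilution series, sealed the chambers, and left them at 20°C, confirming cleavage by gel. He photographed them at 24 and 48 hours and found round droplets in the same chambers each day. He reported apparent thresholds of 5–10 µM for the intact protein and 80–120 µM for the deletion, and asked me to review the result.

Check first how long the weaker construct had been incubating when it was scored. Here it had a full day, as did the intact protein, and a second day moved neither boundary. His reading is sound.

Timing causes trouble when a weakly interacting protein is judged an hour or two after tag removal. Such proteins can remain clear for 10–12 hours at concentrations that later yield droplets, so early scoring inflates their thresholds and overstates the effect of a deletion. His images were taken well beyond that window, and their agreement shows that the deletion was no longer catching up. The chambers were also closed against evaporation, and the objects were round droplets with the expected appearance.

He should go ahead with the ordinary analysis, placing each threshold between the last clear concentration and the first with droplets. Dividing 80 by 10 and 120 by 5 gives an increase of eightfold to twenty-fourfold. The legend should state the buffer, temperature and incubation time, and retain the word "apparent," since he did not test equilibrium directly. No further incubation is needed.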